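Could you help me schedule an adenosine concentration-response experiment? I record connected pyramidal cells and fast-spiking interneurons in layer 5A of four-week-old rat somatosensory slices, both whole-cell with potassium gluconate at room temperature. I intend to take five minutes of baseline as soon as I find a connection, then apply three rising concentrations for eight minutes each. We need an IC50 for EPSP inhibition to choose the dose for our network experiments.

Move your baseline later. At this connection, dialysing the pyramidal cell appears to raise release probability even without added chelator, and EPSPs nearly double over 20–30 minutes. A dose that halves transmission during that climb could look almost inactive, distorting your IC50.

1. Start a timer at pyramidal break-in and deliver 10 Hz spike pairs every 10 seconds.
2. Wait 30 minutes, then collect 50–100 baseline sweeps. Continue only if five-sweep averages are flat.
3. Apply your doses, calculate inhibition as 1 − (drug EPSP / plateau EPSP), and fit those values.
4. Interleave untreated pairs of equal duration, and discard recordings whose access resistance changes by more than 15%.

In untreated pairs, expect fewer failures and a lower paired-pulse ratio as responses grow. To confirm the source, replace only the pyramidal cell after 45 minutes, and in other pairs only the interneuron. Only a fresh pyramidal cell should restart the growth.

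Label your IC50 as a plateau measurement, since the intact synapses in your network experiments probably release less readily.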